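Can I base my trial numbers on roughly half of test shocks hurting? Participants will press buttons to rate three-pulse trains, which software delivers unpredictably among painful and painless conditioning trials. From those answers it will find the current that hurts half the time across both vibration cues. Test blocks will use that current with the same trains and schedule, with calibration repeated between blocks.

Best answer. Reusing a threshold obtained through button presses sounds risky, because currents that people set for themselves can hurt on most test trials, even with a shorter train. The probable explanation needs a change between the two phases: control or predictability disappears, or painful trials are added.

Your buttons only report a sensation. During calibration the shocks are already imposed, unannounced and surrounded by painful ones, so whatever those circumstances contribute is included in the current you find. Go ahead with about 50% as your planning average, and subtract nothing from the current. Choose the smallest within-person cue difference that you care about, and simulate the trials and participants needed to detect it.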